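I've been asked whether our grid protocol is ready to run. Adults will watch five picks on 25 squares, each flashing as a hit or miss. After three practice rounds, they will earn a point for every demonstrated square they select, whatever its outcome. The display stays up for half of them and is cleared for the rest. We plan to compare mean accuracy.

I'm averaging over people, and that misleads when a few change what they're doing while the others carry on. In reward-search versions, hiding the display can lead some adults to copy everything, failures included. Their errors pass for general forgetting, so each person's strategy has to be classified first.

For that to happen, though, faithful copying must lose points. Our scoring pays for every demonstrated square, so exact reproduction is the assignment. Anyone who repeats all five, misses included, gets full marks and adds nothing to the deficit. I'll approve the protocol as written and compare mean accuracy between the two groups.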